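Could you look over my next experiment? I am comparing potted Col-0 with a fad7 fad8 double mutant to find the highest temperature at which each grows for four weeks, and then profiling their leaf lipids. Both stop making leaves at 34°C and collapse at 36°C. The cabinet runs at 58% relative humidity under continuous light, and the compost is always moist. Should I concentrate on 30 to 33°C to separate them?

Keep 34 and 36°C, and raise relative humidity to at least 80% for the whole exposure. Arabidopsis can grow for about a month at 36°C in humid air, although it will be sterile. In your cabinet, leaves probably lose water faster than roots deliver it, however moist the compost, so neither genotype's limit is established. Verify humidity beside the plants while hot, add a humidifier if needed, and recheck temperature. The 80% figure rests on limited experience, so first compare it with 58% at the same temperature and count new leaves.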